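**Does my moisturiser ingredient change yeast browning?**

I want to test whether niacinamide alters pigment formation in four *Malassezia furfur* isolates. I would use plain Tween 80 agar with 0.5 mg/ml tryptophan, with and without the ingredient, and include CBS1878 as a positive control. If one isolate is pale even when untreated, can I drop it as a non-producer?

No, it would be unclassified. CBS14141 looks weak under those conditions but browns dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 browns on all three, so your control cannot rule out a false low.

Move the experiment to either of those two bases. Grow each isolate, treated and untreated, with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. Score colonies and agar against the matching tryptophan-free plates on days 4 and 8. Keep all four isolates, and judge the ingredient from these plates.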